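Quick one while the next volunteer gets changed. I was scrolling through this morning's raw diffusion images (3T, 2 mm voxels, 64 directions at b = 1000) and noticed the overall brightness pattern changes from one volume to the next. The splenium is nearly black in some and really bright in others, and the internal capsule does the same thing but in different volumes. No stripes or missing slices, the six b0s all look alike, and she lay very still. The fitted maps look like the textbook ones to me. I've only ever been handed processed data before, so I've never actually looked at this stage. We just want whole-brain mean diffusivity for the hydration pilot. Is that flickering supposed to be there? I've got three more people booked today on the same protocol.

Yes, that flickering is supposed to be there, so carry on with the same protocol this afternoon.

Each volume measures diffusion along a different direction. Water moves most easily along nerve fibres, so a tract goes dark when the gradient runs parallel to it and stays bright when the gradient runs across it. The splenium runs mainly left to right and the internal capsule mainly head to foot, which is why they darken in different volumes. The b0s have essentially no diffusion weighting, so they should look alike, as yours do.

Mean diffusivity averages over direction, and 64 directions at b = 1000 is plenty. After the usual motion and eddy current correction, expect roughly 0.7 to 0.9 × 10⁻³ mm²/s in brain tissue.

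For the hydration pilot, exclude CSF from your whole-brain mask and apply the same rule to everyone. Its diffusivity is about four times that of tissue, so a small change in ventricle size could masquerade as a tissue effect.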